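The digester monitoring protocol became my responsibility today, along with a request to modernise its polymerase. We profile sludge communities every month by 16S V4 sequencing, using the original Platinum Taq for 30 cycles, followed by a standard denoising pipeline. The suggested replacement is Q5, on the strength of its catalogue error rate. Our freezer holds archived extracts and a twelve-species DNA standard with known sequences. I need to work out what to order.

I should choose the replacement by measuring chimeras in the standard, and put AccuPrime and KAPA HiFi on the shortlist beside Q5. The catalogue rate tells me how often an enzyme inserts a wrong base. A chimera has a different origin, in which a partly extended strand anneals to another species' template and is finished there. An enzyme can do well on one count and badly on the other. I can expect denoising to reduce wrong bases about tenfold, but many chimeras will get past our caller, so I need to prevent them in the tube.

I will start by amplifying the standard and several typical sludge extracts with our current enzyme and each candidate, at 30, 26 and 22 cycles. Before sequencing, I will note usable yield and primer dimers, which are possible weaknesses of KAPA.

Next I will generate all possible two-parent chimeras from the standard's sequences. A read gets flagged if it is at least three bases closer to one of these than to any single reference. Each library's chimera percentage is 100 times its flagged reads divided by its total reads.

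Using only the remaining reads, I will calculate base errors before and after denoising, which keeps the two artefacts separate. I will also put the same standard libraries through our usual chimera caller to learn what share of flagged reads it finds. Otherwise I might mistake weak detection for clean PCR.

My decision will weigh chimeras, denoised errors and yield. Both artefacts accumulate with cycling, so I will adopt the lowest cycle number giving enough product, then set a fresh quality baseline for the monthly series.

My shortlist has thin support, and the gaps may change with our buffers, programme and sludge. If anyone proposes Platinum SuperFi II, it needs its own test, because it is a different formulation from our Platinum.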